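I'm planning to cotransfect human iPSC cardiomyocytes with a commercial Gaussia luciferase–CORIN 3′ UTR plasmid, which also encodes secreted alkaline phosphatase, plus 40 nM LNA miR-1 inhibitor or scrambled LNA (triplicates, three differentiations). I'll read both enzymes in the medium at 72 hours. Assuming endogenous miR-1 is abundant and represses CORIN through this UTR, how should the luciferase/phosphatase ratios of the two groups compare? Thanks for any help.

The miR-1 inhibitor group should have the higher luciferase/phosphatase ratio. With scrambled LNA, endogenous miR-1 remains free to bind the CORIN 3′ UTR and hold down Gaussia luciferase production. The inhibitor sequesters miR-1 and relieves that repression, while the phosphatase, which lacks this UTR, should change little.

Could the inhibitor shift the ratio through the backbone, or through general effects on expression or secretion? To hide or reverse the rise, it would have to lower luciferase relative to phosphatase by about as much as derepression raises it. Both enzymes come from the same plasmid, pass through the secretory pathway of the same cells and are measured in the same medium, so differences in transfection, cell number and overall secretion largely cancel. The scrambled control also shares the LNA chemistry and 40 nM dose. A selective effect is conceivable, but nothing here suggests one, and a stray miR-1 site in the luciferase transcript would push the ratio in the same direction. A seed-site mutant would serve to map the effect to a particular site, but you have already assumed that repression acts through this UTR.

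The expectation of a higher ratio therefore holds. Seventy-two hours allows ample time for the stable LNA to act and both enzymes to accumulate. Expect a modest increase, as a rough guide 1.2- to 2-fold, and compare the groups by averaging triplicates and treating the three differentiations as paired biological replicates.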